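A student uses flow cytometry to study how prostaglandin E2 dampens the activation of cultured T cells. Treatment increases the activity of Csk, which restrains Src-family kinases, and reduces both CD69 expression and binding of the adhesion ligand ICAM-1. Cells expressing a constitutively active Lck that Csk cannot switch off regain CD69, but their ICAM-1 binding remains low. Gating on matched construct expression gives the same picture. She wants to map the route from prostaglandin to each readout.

**Question 1. Do these data put adhesion outside the Src family's control?**

They do not. They show that active Lck was insufficient to restore it. Csk also inhibits Fyn, which the construct does not replace, so a leading explanation is that the two kinases serve different outputs. CD69 recovery validates the construct only for work that Lck can do. Collecting more events, tightening the gates or staining a shared substrate would leave the ambiguity intact.

**Question 2. What should she do, and which experiment counts most?**

She should begin by establishing which family members her cells express and which the prostaglandin inhibits. If only Lck qualifies, this explanation does not apply.

Next, she should use two distinct Src-family inhibitors without prostaglandin. Reduced ICAM-1 binding with both would point toward another member. She should then knock down the relevant prostaglandin receptor and Csk, one at a time, during treatment. A smaller prostaglandin effect, measured against each knockdown's own vehicle control, would put adhesion downstream of them without identifying the kinase.

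The central experiment is to knock down each member separately, verify that the others are intact, and measure both readouts in parallel. Divided roles predict that CD69 depends mainly on Lck and adhesion mainly on a relative. If single knockdowns are silent, combined ones test for redundancy.

Finally, she should express the implicated relative in active form during treatment. A kinase can be needed for adhesion without its inhibition explaining the prostaglandin effect, and rescue tests that link.

**Question 3. What would justify each possible diagram?**

If the inhibitors, upstream knockdowns and individual knockdowns converge on Fyn, she can draw it as the probable route, pending rescue. A separate pathway is favored if confirmed inhibition of the entire family spares adhesion, or if restoring every relevant member still fails. Until then, her diagram should mark the connection as undetermined.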